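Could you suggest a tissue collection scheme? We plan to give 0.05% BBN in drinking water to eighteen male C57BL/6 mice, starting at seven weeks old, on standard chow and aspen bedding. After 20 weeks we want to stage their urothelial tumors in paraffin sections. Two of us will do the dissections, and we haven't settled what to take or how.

Choosing tissues in advance means trusting that disease will arise where expected, and that trust can fail when the expectation comes from a different kind of animal. Your dose and diet are the ones on which BALB/c females, for unknown reasons, mostly develop renal pelvic or ureteral carcinoma. Bladder sections alone then miss the likeliest cause of their early deaths.

You, however, are using C57BL/6 males, the established bladder model, in which upper tract tumors aren't expected over this period. The ordinary bladder collection is right.

Gently inflate each bladder with 10% neutral buffered formalin, tie off the neck and fix it overnight. Bisect it lengthwise, embed both halves, and stain sections from several levels with hematoxylin and eosin. Stage each mouse by the deepest invasion you find.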